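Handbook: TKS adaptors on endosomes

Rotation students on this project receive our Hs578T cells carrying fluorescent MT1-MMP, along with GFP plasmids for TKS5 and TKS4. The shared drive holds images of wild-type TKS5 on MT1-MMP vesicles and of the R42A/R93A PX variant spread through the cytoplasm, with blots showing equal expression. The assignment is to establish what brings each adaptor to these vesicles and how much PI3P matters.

1. Prepare R42A and R93A separately. The stock variant exaggerates the role of lipid because it disrupts two activities. Expect R42A to lose detectable phosphoinositide binding but keep MT1-MMP association and most recruitment. Expect R93A to keep most lipid binding but lose the other two. For TKS4, mutate R43 and R94, which follow the same localisation pattern, and treat their binding assignments as hypotheses.

2. Assay every variant on lipid strips and by co-immunoprecipitation with MT1-MMP. This is the decisive step, since our marker can itself recruit the adaptor. Use both full-length protein and isolated PX domain, because good expression and working SH3 domains say nothing about PX partners. Take forward variants that lose one activity and keep the other, which also argues against gross misfolding.

3. Segment vesicles in the marker channel and measure GFP intensity within them. Calling cells punctate or diffuse hides partial losses. Compare cells with similar adaptor and MT1-MMP levels, as surplus partner can drive recruitment.

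4. Add 6 µM SAR405 while imaging wild type. This VPS34 inhibitor depletes endosomal PI3P within 15 minutes, testing the lipid without any mutation. TKS5 at invadopodia relies on another lipid and should remain.

5. Compare full-length MT1-MMP with a cytosolic tail deletion in MT1-MMP knockout cells. Any endogenous protein can make a complete tail requirement appear minor.

6. Conclude that lipid and partner both contribute when the single mutants agree with steps 4 and 5. If you have only double-mutant data, record that an intact domain is required and the lipid contribution is unresolved.

7. State the limits. These expectations rest mainly on cancer lines overexpressing MT1-MMP, and lipids could matter more at native levels or on other membranes. Strips are qualitative and can miss residual bilayer binding. Write "associates with MT1-MMP," since direct binding is unproven. Other domains need their own residue mapping and may not separate so cleanly.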